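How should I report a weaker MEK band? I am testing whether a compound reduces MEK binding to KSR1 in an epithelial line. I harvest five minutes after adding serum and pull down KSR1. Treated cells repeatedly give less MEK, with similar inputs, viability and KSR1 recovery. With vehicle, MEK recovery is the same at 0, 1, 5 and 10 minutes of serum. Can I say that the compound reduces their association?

Divide MEK by precipitated KSR1 and compare compound with vehicle, as most people would. Extra care is needed when stimulation itself breaks up a complex. Calmodulin leaves KSR1 after EGF, for example, and CGS9343B prevents its departure without affecting resting binding, so the antagonist yields the stronger band. Your vehicle time course is flat, which means that there is no such release to block. Report the ratios and their spread across independent experiments as reduced association under your conditions, without claiming that the compound acts directly on the interface.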